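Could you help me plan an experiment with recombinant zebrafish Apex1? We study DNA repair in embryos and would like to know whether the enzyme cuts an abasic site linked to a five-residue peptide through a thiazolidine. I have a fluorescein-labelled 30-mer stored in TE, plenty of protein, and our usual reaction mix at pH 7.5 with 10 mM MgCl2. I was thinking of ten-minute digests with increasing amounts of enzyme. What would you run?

I would add a low-magnesium series first, because yours could miss the activity. Human APE1 barely cuts this kind of adduct in your mix, even at micromolar levels, but works slowly at 0.1 mM MgCl2 and pH 6.8, saturating near 20 nM. Whether zebrafish Apex1 behaves likewise needs testing.

Make the second mix with 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Exchange your DNA out of TE, since its EDTA could remove that magnesium.

Anneal cold just before starting. In both mixes, try 0.1 to 600 nM enzyme at 30°C, sampling through 40 minutes and longer if extra protein stops helping. Include plain abasic, undamaged, enzyme-free and 10 mM EDTA controls.

On a 20% urea gel, follow disappearance of the adduct band. Then use a 3′-labelled strand to look for a peptide-bearing fragment above the plain abasic product. That fragment, with loss exceeding controls, demonstrates incision. Only prolonged failure in both buffers, with the abasic control cut, supports resistance.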